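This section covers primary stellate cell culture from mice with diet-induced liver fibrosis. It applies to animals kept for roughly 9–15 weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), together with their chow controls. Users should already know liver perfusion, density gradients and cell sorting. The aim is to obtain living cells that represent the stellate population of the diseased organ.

The usual approach relies on filtered solutions and aseptic handling, but these only exclude outside bacteria. A CDAHFD liver can bring its own, probably from the gut.

1. Supplement digestion, wash, gradient, staining and sorting buffers with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, so that bacteria meet antibiotics as soon as they are released. Only the opening EGTA perfusion is exempt.
2. Culture with antibiotics too, because treatment does not guarantee sterility. Give controls the same exposure, as effects over a week are untested.
3. First run one diet mouse, one chow mouse and a buffer-only well, checking daily. Growth in the diet culture alone implicates the tissue, which liver 16S qPCR can test.
4. Set a green autofluorescence gate against chow cells, because a blue gate alone may mix quiescent cells with enlarged, droplet-rich ones. These are fragile, so use a 100 µm nozzle at 25 psi.
5. Stain for desmin, CD45 and F4/80. The green cells seem to be stellate cells that hold droplets despite fibrosis, but they share features with macrophages.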